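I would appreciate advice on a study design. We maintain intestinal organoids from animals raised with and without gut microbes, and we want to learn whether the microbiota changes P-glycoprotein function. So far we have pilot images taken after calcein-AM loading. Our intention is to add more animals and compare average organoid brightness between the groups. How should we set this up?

Change the readout before adding animals. Microbial colonization can sharply increase the carboxylesterases that make this probe fluorescent, so organoids may brighten even as P-glycoprotein increases. When their apical side faces inward, they also pump into a cavity included in your measurement. No amount of replication will make brightness reveal which group has more efflux.

Begin by measuring esterase and transporter expression in your cultures, plus initial probe hydrolysis per unit of lysate protein. Evidence that induction explains brighter organoids is thin, and these checks show whether it is a concern in yours.

Next, prepare monolayers on permeable supports, confirming polarity and barrier integrity for both groups. Apply a substrate that needs no activation, such as digoxin, to each side in separate wells, with or without tariquidar. Convert linear transport rates to permeabilities by dividing by area and starting donor concentration. The ratio of basolateral-to-apical to apical-to-basolateral permeability should fall toward one with inhibitor.

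Finally, compare that inhibitor-sensitive efflux, treating each animal as one replicate, and look into any mismatch with apical transporter staining.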